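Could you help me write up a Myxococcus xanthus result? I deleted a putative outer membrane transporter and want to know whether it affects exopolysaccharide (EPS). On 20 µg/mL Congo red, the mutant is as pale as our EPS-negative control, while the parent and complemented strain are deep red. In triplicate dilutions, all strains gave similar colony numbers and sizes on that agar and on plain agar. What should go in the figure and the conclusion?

You can read this as reduced EPS. Pallor becomes misleading when Congo red holds back an envelope mutant's growth, leaving little material to stain. Your colony numbers and sizes show that the strains tolerate these plates, so that explanation does not fit.

Photograph all four strains at the same age under identical lighting, show them side by side, and mention the counts in the legend. State that the deletion reduces EPS as judged by Congo red binding and that complementation restores it. Keep the claim qualitative, since plate color does not give an amount.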